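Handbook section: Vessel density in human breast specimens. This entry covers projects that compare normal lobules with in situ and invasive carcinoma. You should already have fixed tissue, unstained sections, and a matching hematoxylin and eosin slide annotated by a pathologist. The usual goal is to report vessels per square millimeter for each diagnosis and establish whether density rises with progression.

A quick CD31 count can exaggerate the rise, because most normal lobular capillaries may show CD36 without detectable CD31 or von Willebrand factor.

1. Costain CD36 and CD31 in separate channels, since carcinoma vessels generally show only CD31.
2. Outline lobules anatomically, because CD31 hotspots can bypass their capillaries.
3. Exclude adipocytes, which also express CD36.
4. Verify CD36-only structures by red cells and laminin sheaths, since staining alone cannot establish identity.
5. Count vessels bearing either marker once, then divide by area, so both types contribute.
6. Check your own CD36-only share, because laboratories report mixed results.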